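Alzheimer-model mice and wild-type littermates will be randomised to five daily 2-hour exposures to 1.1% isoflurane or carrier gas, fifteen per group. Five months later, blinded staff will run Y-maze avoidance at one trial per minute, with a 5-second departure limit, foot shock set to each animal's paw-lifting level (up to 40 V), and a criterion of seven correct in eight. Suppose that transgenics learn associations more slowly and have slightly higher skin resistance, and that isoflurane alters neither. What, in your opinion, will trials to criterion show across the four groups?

My first thought is that individually set shocks could give the groups different voltages, and so different motivation. With higher skin resistance, the transgenics probably will need slightly more voltage. But what a mouse feels depends on the current through its paws, and adjusting to the same paw-lifting response compensates for resistance. A fixed voltage would be more likely to create a bias, by giving the transgenics a weaker stimulus. The adjustment would fail if many reached 40 V without responding, but a slight resistance difference makes that unlikely, and the recorded settings would reveal it.

I also wonder whether the 5-second limit could score slow movers as poor learners. That would require a substantial difficulty in starting to move, and nothing given suggests one. Five seconds is generous for a mobile mouse, and no sedation will remain five months after isoflurane. Any modest genotype difference in movement would also be shared by the exposed and carrier groups.

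Chance runs of correct choices will let some animals reach seven in eight early, but I would expect that to add scatter without changing the order of the groups.

So I expect both transgenic groups to need more trials to criterion than both wild-type groups, reflecting their slower learning. Isoflurane and carrier groups should be similar within each genotype, giving a genotype effect with no treatment effect or interaction beyond sampling variation.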